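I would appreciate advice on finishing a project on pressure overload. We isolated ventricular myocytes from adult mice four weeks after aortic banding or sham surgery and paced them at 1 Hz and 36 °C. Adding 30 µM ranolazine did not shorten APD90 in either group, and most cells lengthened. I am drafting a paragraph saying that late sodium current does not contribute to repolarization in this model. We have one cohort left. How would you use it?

That paragraph would dismiss late sodium current on the strength of a drug that can prolong mouse APD90 while successfully blocking it. Lengthening is the expected response to 30 µM ranolazine under your conditions. The near absence of IKr in mice does not make the drug selective. It presumably affects other currents, although which ones remains unsettled.

First, allocate most of the remaining cells to 10 µM eleclazine, which is more selective and should shorten APD90. Keep separate ranolazine and time-matched vehicle groups, the latter to reveal any drift. Include sham cells in every group, because healthy myocytes also shorten with eleclazine.

Second, establish that each drug inhibits late current in your hands. Hold at −120 mV and pulse to −20 mV for one second, repeating every ten seconds, before and during treatment. Replace bath sodium with N-methyl-D-glucamine and subtract the residual current. Integrate the difference between 350 and 800 ms, then divide by cell capacitance.

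Third, collect paired action potentials using those same concentrations. Express each response as 100 × (drug APD90 − baseline APD90)/baseline APD90. Also calculate triangulation, APD90 − APD25, since early repolarization may barely move.

Finally, read the measurements together. If both drugs suppress late current, but eleclazine shortens APD90 and ranolazine lengthens it relative to vehicle, the likely explanation is that late current delays repolarization and ranolazine has additional actions. Shortening in shams would point to a contribution from basal late current. Similar percentage shortening in the two groups would not rule out enhanced current after banding, so judge that from the voltage clamp data.

Evidence for this pattern is still slim, so use your first recordings to gauge the effect size. Restrict the revised paragraph to isolated mouse cells at these concentrations and this pacing rate.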